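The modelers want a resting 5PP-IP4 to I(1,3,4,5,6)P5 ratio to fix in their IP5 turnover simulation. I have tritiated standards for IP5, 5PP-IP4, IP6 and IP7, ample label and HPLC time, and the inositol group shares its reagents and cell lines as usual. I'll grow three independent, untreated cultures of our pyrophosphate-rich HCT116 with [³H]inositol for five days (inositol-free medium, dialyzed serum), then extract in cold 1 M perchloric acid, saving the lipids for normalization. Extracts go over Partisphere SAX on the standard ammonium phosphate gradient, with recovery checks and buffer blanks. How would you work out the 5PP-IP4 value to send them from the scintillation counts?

The tritium is in the inositol ring, so after five days of labeling both compounds should have nearly the same specific activity. Their count ratio is then a molar ratio, with no correction for phosphate number, and lipid normalization cancels. Ammonium phosphate can lower counting efficiency, but nearby peaks see similar salt, so that should matter little.

Perchloric acid does more than precipitate protein. It can hydrolyze pyrophosphates, which cold handling limits and the recovery checks address. It can also promote phosphate migration onto a neighboring free hydroxyl, and I(1,3,4,5,6)P5 has one at position 2. Cold should keep that conversion small, but IP5 is so much more abundant than 5PP-IP4 that a small fraction could rival the real signal. Cells also contain minor IP5 isomers of their own.

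That matters because the SAX column can retain those isomers beyond the main IP5 peak, around where 5PP-IP4 elutes. The standard tells me where 5PP-IP4 runs, but not what else runs there. Buffer blanks contain no labeled IP5, good recovery doesn't establish purity, and three cultures would reproduce the same contaminant. Even in a pyrophosphate-rich line, integrating that window risks a substantial overestimate, which the modelers would then fix as a constant.

I need to distinguish the pyrophosphate chemically. DIPP1 removes its terminal phosphate while leaving ordinary IP5 isomers intact, so I would ask the inositol group for the enzyme. I would split each neutralized extract into mock and digested halves, with a parallel aliquot spiked with 5PP-IP4 standard to establish complete digestion in that matrix. If the peak disappears, all its net counts qualify. If part survives complete digestion, I exclude that part.

The value I would send is the mock minus digested counts in the 5PP-IP4 window, divided by the mock I(1,3,4,5,6)P5 counts, each corrected for background and recovery, with the mean and spread across cultures. If that difference is indistinguishable from noise, the modelers get an upper bound instead.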